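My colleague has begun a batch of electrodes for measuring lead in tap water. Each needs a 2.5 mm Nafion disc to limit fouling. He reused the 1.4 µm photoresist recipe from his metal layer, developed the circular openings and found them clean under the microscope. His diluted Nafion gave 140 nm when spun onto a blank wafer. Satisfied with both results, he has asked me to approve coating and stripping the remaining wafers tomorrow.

Redo the lithography with 15–20 µm of resist before coating these wafers. Wells that deep help each disc become isolated as the solvent leaves, and reworking the resist now costs little.

His metal recipe was designed for a material that deposits as a solid. A Nafion dispersion near 0.8% by weight is only about 0.3% polymer by volume. Dividing his 140 nm by 0.003 gives nearly 50 µm of liquid, over thirty times the height of his present resist. The concern is that the polymer will set across the whole pattern and take discs with it when stripped. A much taller wall may also start submerged, but should be uncovered while the liquid is still mobile.

He should pattern AZ 4620 or an equivalent on a test piece that includes the smallest features on the mask. The coating mixture is one part 5% Nafion to five parts isopropanol, spun at 750–1000 rpm for 3–10 seconds. A convection cure at 120 °C for 20 minutes then helps it adhere. He must verify that the resist still dissolves after that bake, and settle the remover, soak length and agitation before committing the batch.

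His blank wafer reading also needs repeating on real discs, as the openings may collect additional dispersion. He can correct the thickness through dilution or spin speed. The same profiler traces will reveal rims, and a microscope survey will show how many discs are absent or connected. If polymer crosses the walls, his first adjustment should be a lighter coating, with the resist kept tall.

I cannot say that his original plan is certain to fail. The preference for thick resist comes from one laboratory's work on features of a millimetre or more, without a published comparison. It is nevertheless the better supported starting point, and his test piece will show whether it suits these electrodes.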